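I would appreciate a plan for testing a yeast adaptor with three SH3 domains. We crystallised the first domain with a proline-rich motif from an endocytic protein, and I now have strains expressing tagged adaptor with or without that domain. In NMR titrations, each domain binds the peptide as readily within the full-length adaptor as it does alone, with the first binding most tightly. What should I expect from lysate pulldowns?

Expect the deletion to recover less partner, with some binding left through the other two domains. I would hesitate if the adaptor folded back and concealed its sites, because removing one domain could then uncover the rest and raise recovery. Your titrations show that all three are already available in the intact protein. Wild-type is therefore a fair reference, and a standard deletion comparison will do.

Grow the two strains and a tag-only control to the same density. Prepare lysates identically, check that the shortened adaptor is intact, and confirm similar partner inputs. Capture the baits with equal amounts of beads, wash them alike, and blot within the linear range. For each of at least three independent cultures, subtract background and express partner signal relative to captured adaptor. Include a partner lacking the motif to establish that the residual signal is specific.

Read a reproducible decrease as the first domain's contribution. If the difference is slight, check that binding is below saturation before concluding that the other two domains largely suffice.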